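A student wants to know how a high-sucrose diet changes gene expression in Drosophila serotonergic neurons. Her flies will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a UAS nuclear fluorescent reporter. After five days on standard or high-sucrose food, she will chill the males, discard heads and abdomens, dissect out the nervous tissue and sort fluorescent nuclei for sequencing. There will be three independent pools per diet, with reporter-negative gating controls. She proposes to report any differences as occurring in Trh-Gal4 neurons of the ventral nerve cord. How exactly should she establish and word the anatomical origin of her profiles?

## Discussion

Trh-Gal4 labels neurons in both the brain and the ventral nerve cord, so the first issue is whether brain nuclei could reach the sort. Gal80 represses the reporter until Flp removes the cassette in cells expressing tsh-LexA, which largely restricts labelling to the trunk. Because excision is permanent, transient developmental expression could also release some brain neurons. Discarding the heads removes those nuclei, however, and descending axons left in the cord contribute no nuclei of their own.

Discarding the abdomen removes most gut and reproductive tissue without losing the abdominal neuromeres, which lie within the fused cord in the thorax. Any labelled peripheral cells in the thorax should mostly be left behind during dissection. RNA released by neighbouring cells during homogenisation can accompany sorted nuclei, but this is ordinary background and would itself come mainly from the cord. Diet is also unlikely to shift the anatomical source, since dissection sets that boundary regardless of driver activity.

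The proposed attribution is very likely sound, and she can proceed as designed, with the dissection and genetic intersection together establishing origin. Suitable wording is "nuclei of Trh-Gal4 neurons from the adult male ventral nerve cord, labelled by intersection with tsh-LexA and isolated from dissected thoracic nervous tissue." Naming the driver, as she proposes, correctly avoids claiming that every sorted neuron makes serotonin.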